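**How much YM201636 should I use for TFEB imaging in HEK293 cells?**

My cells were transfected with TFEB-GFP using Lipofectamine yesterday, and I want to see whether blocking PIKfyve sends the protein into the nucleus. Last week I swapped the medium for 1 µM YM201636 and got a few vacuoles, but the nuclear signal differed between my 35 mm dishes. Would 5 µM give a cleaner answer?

**Best answer:** Stay at 1 µM for now, and put at least three washes ahead of the drug. YM201636 has a tendency to precipitate around transfection reagents. A straight swap leaves some reagent behind, so each dish may have ended up with a different soluble dose. Your vacuoles only tell you that some inhibitor was active. HeLa cells, for example, develop mild ones at a tenth of your concentration.

Take off the old medium, gently run in about 2 mL of warm complete medium, rock, and remove it. Do that three times or more, keeping the cells wet and pipetting down the wall, since HEK293 cells lift easily. Treat your controls the same way, then add drug made up in fresh medium.

This advice comes from an observation at the bench, and I can't say how much drug you lost, if any. To check, look for specks absent from your transfected vehicle dish, both after dosing and before imaging. Also see whether mock-transfected cells vacuolate less than untransfected ones. Either sign calls for more washing. Once both checks are satisfactory, work out dose and timing in washed cells.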